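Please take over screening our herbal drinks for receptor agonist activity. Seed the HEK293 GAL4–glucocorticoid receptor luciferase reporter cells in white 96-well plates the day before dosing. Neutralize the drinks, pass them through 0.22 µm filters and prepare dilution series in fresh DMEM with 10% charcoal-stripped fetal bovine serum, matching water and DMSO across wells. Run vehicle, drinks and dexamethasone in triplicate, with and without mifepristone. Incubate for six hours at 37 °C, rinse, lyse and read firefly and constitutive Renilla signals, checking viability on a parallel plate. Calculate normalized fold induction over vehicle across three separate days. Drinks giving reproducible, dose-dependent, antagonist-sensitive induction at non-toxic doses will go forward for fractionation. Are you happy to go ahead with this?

Firefly light reflects both how much luciferase is present and how well it works, so I am asking how a drink with no agonist could raise it. Some plant compounds bind and stabilize luciferase, letting it accumulate and mimic induction. That effect should persist with mifepristone, however, as should a general boost to transcription, so neither would meet the hit criteria. A fall in Renilla could inflate the ratio, but that too should be insensitive to the antagonist, and the separate readings and viability plate would help expose it.

Could something activate the receptor indirectly? Liquorice constituents can inhibit cortisol breakdown, which might give an antagonist-sensitive response if the medium supplied cortisol. Charcoal-stripped serum leaves little steroid to protect. The GAL4 fusion and six-hour exposure further limit indirect routes. Mifepristone can have slight agonist activity itself, but the vehicle wells containing it will show that. A drink adulterated with a synthetic glucocorticoid would be a true positive, whose source fractionation could establish.

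As for hidden activity, pigments could absorb light and polyphenols could inhibit the enzymes, but rinsing before lysis removes most of the drink, and the dilution series helps separate activity from interference. Neutralization and matched water and DMSO address the main medium effects. Filtration and serum binding may reduce exposure to hydrophobic compounds, which limits sensitivity but is reasonable in a screen for soluble activity. Dexamethasone shows whether the cells can respond each day.

I am happy to go ahead as planned. I am fairly confident that the risk of an artefact passing all your criteria is low, and that drinks which pass will merit fractionation.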